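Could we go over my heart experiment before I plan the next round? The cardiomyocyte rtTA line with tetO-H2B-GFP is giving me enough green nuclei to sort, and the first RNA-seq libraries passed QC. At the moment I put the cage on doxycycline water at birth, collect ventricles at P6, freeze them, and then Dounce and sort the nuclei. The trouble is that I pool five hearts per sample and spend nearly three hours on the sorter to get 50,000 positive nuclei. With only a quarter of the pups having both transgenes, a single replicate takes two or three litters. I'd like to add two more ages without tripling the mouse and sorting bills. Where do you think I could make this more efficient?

Your biggest saving is probably in labeling. Five P6 hearts contain millions of cardiomyocyte nuclei, so 50,000 in three hours means that few are green or most are being lost. I suspect the former, because doxycycline probably reaches pups poorly through milk, and H2B-GFP needs continued induction while the cells divide.

Check your existing sort files first. Cardiomyocytes should contribute very roughly a third to a half of nuclei at this age. If only a few percent are green, stain one prep for PCM1, which marks cardiomyocyte nuclei. Many PCM1-positive, GFP-negative nuclei would confirm underlabeling, which also means that your libraries may represent a biased subset.

In that case, inject the pups themselves, with protocol approval. For P6, try 100 mg/kg intraperitoneally at P0 (10 µl per gram of a 10 mg/ml solution), then keep the dam on 625 mg/kg chow. That regimen is for permanent Cre labeling in lung, so H2B-GFP may need repeat doses. Alternatively, inject 25 to 50 mg/kg on each of the three days before collection, which gives every age the same exposure. Since the driver identifies your cells, you can also start the dam on chow in midgestation and keep her on it, although GFP may fade once the pups depend on milk. Compare these with your current water dosing in a small pilot.

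If the green fraction is already high, count nuclei after each step. Mince before Douncing, check lysis under the microscope, and use BSA-coated tubes with swinging-bucket spins at about 500 g. Concentrate the sample to give 1,000 to 2,000 events per second, triggering on DAPI to ignore debris. You can also collect less, since 5,000 to 10,000 nuclei sorted straight into lysis buffer suit a low-input total RNA kit. One heart per replicate and a sort of minutes is a realistic goal.

For breeding, making one line homozygous raises usable pups to half, and a double homozygous sire makes them all usable, provided he is healthy. Sorting on PCM1 alone would let you use wild-type pups, although you should validate it at each age.

Whichever you choose, repeat P6 with the new method, and split litters across ages and ages across sorting days, so that batch effects don't masquerade as development.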